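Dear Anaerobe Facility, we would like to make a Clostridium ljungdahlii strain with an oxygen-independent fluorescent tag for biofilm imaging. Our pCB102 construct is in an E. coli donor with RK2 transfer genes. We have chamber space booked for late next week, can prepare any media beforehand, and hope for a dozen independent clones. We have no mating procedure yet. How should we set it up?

Your preparation should centre on the hours when one cell has to stay against another. Processes of that kind can be very sensitive to leftover liquid, probably because cells only become firmly lodged together when the surface beneath them blots it away.

For your donor and recipient, that blotter is the agar. Visitors naturally pour it at the last minute and wrap it up, but extra moisture reduces transfer into this species. As a good mating yields only a couple of transconjugants per million recipients, you could use up your booking and fall short of your dozen. We trust the direction of this effect more than any figure for its size.

Please aim for plenty of cells and very little water. Pour rich, antibiotic-free 1.5% agar plates this week, and dry them upside down, unsealed, at 37 °C for one to two days. Bring them early enough to become anaerobic. Each mating needs 40 mL of recipient at OD600 0.2–0.3 and 40 mL of washed donor, concentrated together to about 100 µL. Spread this and let it dry completely during 12–20 hours in our 37 °C anaerobic incubator, without bags or tape.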